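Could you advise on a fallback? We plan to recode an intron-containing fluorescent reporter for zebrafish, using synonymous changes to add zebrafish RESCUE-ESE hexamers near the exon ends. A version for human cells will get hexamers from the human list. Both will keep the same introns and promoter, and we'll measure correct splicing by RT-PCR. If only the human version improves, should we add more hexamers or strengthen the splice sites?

I would do neither straight away. Your two designs are optimised against different predictions, and optimisation follows a prediction's mistakes as faithfully as its successes. Failure may then say more about the target you chose than about the system. The fish construct could be accumulating inactive motifs. Adding more would waste another round, and you might decide that enhancers matter little in fish.

The zebrafish list is a doubtful guide to zebrafish. Apart from the small portion shared with human, it is C-rich and A-poor, whereas many confirmed enhancers are A-rich and C-poor. It also favours amino acids underused at fish exon ends, even though usage there closely tracks that in mammals. It probably includes artefacts, though the unusual motifs could be real enhancers specific to weak splice sites.

Vet the motifs now, ideally before synthesis. Separate shared from fish-only hexamers and compare their composition with coding sequence and verified enhancers. In natural zebrafish exons, regress each amino acid's frequency on distance over codons 2 to 34. Then rank-correlate the slopes with representation in each candidate set, including the human list and the 34 shared hexamers. Recode with a set that gives a negative correlation, and assay it beside the unmodified reporter, since these replacements are not yet proven in fish.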